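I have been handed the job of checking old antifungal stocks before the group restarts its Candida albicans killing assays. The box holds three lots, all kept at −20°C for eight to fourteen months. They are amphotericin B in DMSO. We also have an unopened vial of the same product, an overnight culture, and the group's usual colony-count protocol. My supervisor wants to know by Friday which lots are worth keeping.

I should compare each lot with its solvent control and a freshly made stock, and take a reproducible loss of killing at face value.

I did consider whether a frozen stock could look inactive while still being sound. That happens with β-microseminoprotein and its peptides, where bound calcium blocks killing even in acidic buffer with none added. For those, I would premix with equimolar EDTA and compare against EDTA alone before throwing anything away. But these tubes contain amphotericin B, a polyene that acts by binding ergosterol. There is no calcium-binding peptide here to unmask. Weak activity would point to ordinary deterioration or precipitation, and EDTA would only add another substance that can inhibit the yeast.

My plan is the usual one:

1. I will thaw the lots away from light, mix them well, and look for undissolved material. I will make the reference from the unopened vial at the same nominal concentration.
2. I will prepare a short twofold dilution series of each around our working dose, since one high dose could hide a partial loss of potency.
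3. I will keep DMSO and total volume equal in every tube, including the drug-free control, and run triplicates from one cell suspension.
4. I will use the buffer, temperature and exposure time in our protocol, then dilute enough to limit drug carryover and plate.
5. I will calculate percent killing at each dose as 100 × (1 − drug-treated colonies / solvent-control colonies).
6. I will compare each curve with the fresh one, using a tolerance agreed with my supervisor before counting.

If the fresh stock fails or the solvent control grows poorly, the run is invalid and I will redo it. Otherwise, lots that track the reference go back in the freezer. Any that fall clearly short get one repeat from new dilutions and are discarded if the shortfall holds.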